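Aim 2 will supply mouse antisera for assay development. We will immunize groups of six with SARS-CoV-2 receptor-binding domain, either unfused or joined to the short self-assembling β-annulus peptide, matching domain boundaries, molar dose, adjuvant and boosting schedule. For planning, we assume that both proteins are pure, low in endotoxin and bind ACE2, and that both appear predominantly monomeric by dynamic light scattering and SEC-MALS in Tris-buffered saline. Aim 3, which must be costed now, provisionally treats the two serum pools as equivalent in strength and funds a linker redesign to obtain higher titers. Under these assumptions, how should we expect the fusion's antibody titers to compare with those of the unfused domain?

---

The usual reason to add a β-annulus peptide is to display many antigen copies together and cross-link B cell receptors. A monomeric fusion would seem to have lost that advantage. Matched dose and boundaries, low endotoxin and retained ACE2 binding also leave little room for differences caused by contamination or gross misfolding.

However, the sizing measurements describe dilute protein in buffer. A roughly 30 kDa protein at 1 mg/mL is about 30 µM, and chromatography dilutes it further, allowing weak assemblies to separate. Light scattering is very sensitive to large particles, so abundant stable capsids in the vial are unlikely. The immune system encounters different conditions. If ten micrograms collect within a tenth of a microlitre of adjuvant surface layer or depot, the local concentration is about 3 mM, a hundredfold higher. The actual figure depends on the adjuvant, but confinement there or on cell surfaces could favor associations too weak to appear in Tris-buffered saline.

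Nor must most of the dose assemble. One percent of ten micrograms is still about two trillion molecules, vastly outnumbering the relevant naive B cells, and multivalent antigen can stimulate those cells much more efficiently than monomer. The peptide might also add T cell help, although that depends on mouse strain. Since the unfused domain is a fairly weak immunogen, there is room for improvement unless a strong adjuvant and repeated boosts saturate both responses.

The fusion should therefore be expected to give higher titers despite its monomeric profile, with moderate confidence in the direction and little in the size of the gain. Aim 3 should not cost the pools as equivalent. Budget for titrating individual sera against unfused domain before pooling, and make linker redesign conditional on the fusion's measured titers proving inadequate.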